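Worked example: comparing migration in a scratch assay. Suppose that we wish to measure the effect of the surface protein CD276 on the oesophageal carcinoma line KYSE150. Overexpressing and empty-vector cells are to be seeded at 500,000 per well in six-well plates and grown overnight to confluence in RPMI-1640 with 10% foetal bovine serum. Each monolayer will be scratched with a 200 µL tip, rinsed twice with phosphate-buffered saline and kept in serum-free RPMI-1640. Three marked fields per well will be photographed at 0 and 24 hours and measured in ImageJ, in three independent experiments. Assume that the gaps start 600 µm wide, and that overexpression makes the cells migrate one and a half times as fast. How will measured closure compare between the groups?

The gap narrows as both edges advance, so the width closed equals twice the edge speed multiplied by the elapsed time. Withdrawing serum limits cell division, helping closure to reflect migration.

We might ask whether a day without serum would instead turn this into a survival assay. That would require substantial death or detachment, differing between the groups. Confluent carcinoma monolayers generally tolerate 24 hours in serum-free medium well, and these cells still have glucose, amino acids and their contacts with one another. Both groups receive the same treatment, so starvation may slow them both but is unlikely to distort the comparison.

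Take a rough, illustrative control speed of 5 µm per hour at each edge. Over 24 hours, the controls close 2 × 5 × 24 = 240 µm, or 40% of the gap. Overexpressing cells advance at 7.5 µm per hour and close 360 µm, or 60%. The remaining widths are 360 and 240 µm, respectively. This proportionality holds while the gaps remain open, and complete closure would require 12.5 µm per hour at each edge, a brisk pace without serum.

We calculate closure as the starting area minus the final area, divided by the starting area, and average the fields within each independent experiment. The CD276-overexpressing monolayers should show about one and a half times the closure of the empty-vector controls.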